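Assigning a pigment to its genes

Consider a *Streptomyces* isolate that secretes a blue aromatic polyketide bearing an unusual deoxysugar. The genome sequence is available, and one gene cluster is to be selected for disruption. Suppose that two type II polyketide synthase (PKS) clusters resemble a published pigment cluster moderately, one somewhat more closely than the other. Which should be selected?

Use moderate scores only to shortlist. In *Streptomyces*, the true producer can score lower on every core gene, even when only its rival's top database hits include a structural relative's cluster. Results differ between laboratories, so check which ketosynthase transcript rises with pigment in matched producing and nonproducing cultures. For a first hypothesis, try locating the deoxysugar genes by genome-wide tblastn with characterized enzymes. If just one candidate holds both these and a minimal PKS (ketosynthase, chain length factor and acyl carrier protein), provisionally assign it the whole pigment and disrupt it first.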